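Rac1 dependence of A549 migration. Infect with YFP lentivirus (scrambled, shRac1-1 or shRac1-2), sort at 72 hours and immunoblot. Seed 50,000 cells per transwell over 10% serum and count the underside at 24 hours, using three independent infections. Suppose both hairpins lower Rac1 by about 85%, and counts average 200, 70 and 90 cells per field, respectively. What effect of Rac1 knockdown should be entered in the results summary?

An infected A549 cell spends three days expressing YFP and its hairpin while its existing Rac1 turns over. It is then detached, sorted and placed on a membrane, where it must attach, spread and squeeze towards serum. Scrambled cells undergo the same handling. Because the hairpin is integrated and continuously expressed, the knockdown seen on the blot should persist through the following 24 hours.

One concern is that the cell is slowed by unintended silencing or hairpin toxicity. The scrambled control shares the burden of infection and hairpin expression, while sequence-specific effects would require two different hairpins each to cause a large, similar defect by accident. That is much less likely than an effect of their shared target, which drives lamellipodial protrusion. Such effects might contribute to the gap between 70 and 90, but are a poor explanation for the fall from 200. Rescue with resistant Rac1 would strengthen the attribution without being necessary to report it.

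The cell may also divide during the assay, and Rac1 loss can slow division. The controls exceed the knockdowns by 2.9-fold and 2.2-fold. With a doubling time of roughly a day, even complete arrest against freely growing controls would give only about twofold. Partial slowing in freshly replated cells is more likely to give roughly 1.1-fold to 1.3-fold, which could enlarge the apparent effect somewhat but would not account for it.

The summary should state that about 85% Rac1 knockdown reduced A549 transwell migration towards 10% serum by 65% with shRac1-1 and 55% with shRac1-2, measured as cells on the underside at 24 hours (70 and 90 versus 200 per field). This reduction of about 60% supports a substantial dependence of migration on Rac1.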